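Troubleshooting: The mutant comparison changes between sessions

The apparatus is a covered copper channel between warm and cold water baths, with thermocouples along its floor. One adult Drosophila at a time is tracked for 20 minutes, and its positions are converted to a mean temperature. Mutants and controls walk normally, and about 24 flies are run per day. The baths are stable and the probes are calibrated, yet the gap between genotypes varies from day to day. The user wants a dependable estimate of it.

**Likely cause:** Long trials turn 24 flies into a session of nearly nine hours. Flies favor warmer temperatures as their light period advances, so the running order can inflate or conceal a genotype difference. Plot existing values against hours since lights-on to look for this.

**Remedy:** Shorten the trial. An isolated fly reaches its preferred spot in around three minutes, and tracking it further generally changes the answer little.

1. Release the fly and leave it alone for three minutes.
2. Note the floor temperature at its position once.
3. Remove it, confirm the gradient and load the other genotype.
4. Confine testing to the same two hours each mid-afternoon.

Capacity is the session length divided by trial plus handling time. A 90-second changeover allows 26 flies.

**Before switching:** This timing has not been widely tested, and your channel may behave differently. Try about a dozen flies at each of 3, 10 and 20 minutes, for both genotypes. Use a longer trial only if values shift appreciably relative to the difference you are seeking.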